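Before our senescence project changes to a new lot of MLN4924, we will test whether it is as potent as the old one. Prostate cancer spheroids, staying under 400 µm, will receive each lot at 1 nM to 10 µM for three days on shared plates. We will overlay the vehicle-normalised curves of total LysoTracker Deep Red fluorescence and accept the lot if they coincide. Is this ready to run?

Review: Spontaneous death in the core is the customary objection, but these spheroids are small enough to avoid it.

I paused longer over the summed signal, since a sum reflects how much material there is as well as its condition. Deep Red labels a spheroid's living outer layers, so its total falls with dose, alongside ATP. Anyone reading it as senescence would award the highest score to the large untreated controls.

That mistake requires a claim about what the fluorescence means, however, and this proposal asks only whether two lots act alike. Loss of viable tissue will shape both curves, equally if the lots are equally potent, while a weaker lot will shift its curve to higher doses. Run it as written, and overlay the two descending curves.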